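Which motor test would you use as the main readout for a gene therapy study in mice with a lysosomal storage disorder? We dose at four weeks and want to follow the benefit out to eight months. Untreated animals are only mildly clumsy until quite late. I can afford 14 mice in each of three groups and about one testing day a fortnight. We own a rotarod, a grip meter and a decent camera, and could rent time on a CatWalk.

I'd use hindfoot slips on a balance beam. It tends to detect mild clumsiness earlier than the rotarod, and needs little beyond your camera.

Use a beam about a metre long, 50 cm above padding, with a dark goal box. Train for two or three days at around six weeks, then film three crossings each on 12 and 6 mm widths, with a mirror to show both sides. Score slips over the middle 80 cm blind, with crossing time as a secondary measure.

Forty-two mice make a long day, so test half each fortnight, balanced across wild-type, vehicle and treated groups and by sex. Monthly testing also means less practice, though the mice will still learn. Add weight and grip strength to help distinguish weakness from incoordination.

Choose one width and age window as the primary endpoint in advance, say 6 mm at six to eight months, and give mice that can't cross the worst score so the sickest don't vanish from the analysis. Fourteen per group detects about 1.1 standard deviations, so partial rescue could be missed. If you can, try a few older untreated mutants first to confirm a good gap.

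CatWalk is the better choice if your model has a documented gait defect or refuses the beam. Rent it for two or three timepoints and account for walking speed. I'd keep the rotarod for the final month, when it's likeliest to separate the groups. Skip baseline runs on it, since even a few sessions given to every group may let mildly affected mice compensate, hiding the deficit you hope to rescue.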